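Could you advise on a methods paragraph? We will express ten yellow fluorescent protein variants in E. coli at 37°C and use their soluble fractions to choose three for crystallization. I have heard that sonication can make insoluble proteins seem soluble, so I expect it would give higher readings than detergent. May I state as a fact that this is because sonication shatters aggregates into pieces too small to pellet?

No, offer that only as a possibility. Bright proteins can be mostly insoluble, and the misleading effect of sonication is bench experience, but its size is uncertain and labs disagree. Sonication may fragment aggregates, or it may simply open more cells, in which case detergent underestimates solubility. Differences between samples could also contribute to that experience.

Check it with matched material. Halve cultures of several variants and an mEGFP control, treating one half with B-PER and sonicating the other. Spin both for 10 minutes above 20,000 × g, resuspend pellets to the supernatant volume, and compare the supernatant's share of background-corrected fluorescence. Where sonication raises that share, analyze both supernatants by size-exclusion chromatography. More fluorescent aggregates favor B-PER, while more normal-sized protein points toward incomplete detergent extraction.

You could then write, "We screened provisionally with B-PER because sonication may carry aggregates into the supernatant, although results vary among laboratories," followed by what your comparison shows. Use B-PER as your default without claiming that it is proven better, and confirm your three choices by size exclusion before setting up crystal trays.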